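A hurried analyst dismisses a single-cell expression pattern as noise because its genes match no pathway and barely correlate. After a chromatin regulator is disturbed, however, that pattern can be real, possibly reflecting different cells activating different genes. Deleting it understates the cells' diversity.

Likewise, scoring mammary cultures by visible organoids overlooks progenitors whose clones stay small, although they form colonies when transferred to a second assay. Each criterion demands something that only some genuine cases possess, leaving survivors that look too alike.

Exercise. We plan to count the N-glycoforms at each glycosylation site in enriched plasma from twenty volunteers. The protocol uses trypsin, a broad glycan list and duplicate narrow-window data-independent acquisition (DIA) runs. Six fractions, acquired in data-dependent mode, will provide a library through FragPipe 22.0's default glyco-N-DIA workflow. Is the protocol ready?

Solution. An automatic selection separates detection from counting, and its discards go unexamined. Any real class that it excludes will be absent from every replicate.

Library export is that selection. A UniMod database identifier corresponds to the pathway label or visible organoid, since only glycans with one are exported. Perhaps half the identifications disappear, so sites will seem less diverse than they are. Unlike small clones, though, these rejects have already been identified, so comparing identified and exported peptide-glycan pairs exposes them without another experiment.

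Revise the analysis, since more fractions or candidate glycans cannot evade the restriction. Search the DIA data directly in Byonic with MS1-derived precursors, two per scan. Avoid substituting DIA-Umpire, which returns about a quarter as much, or MSFragger in data-dependent mode, which returns very little. Filter each run to a 1% false discovery rate and require detection in both duplicates.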